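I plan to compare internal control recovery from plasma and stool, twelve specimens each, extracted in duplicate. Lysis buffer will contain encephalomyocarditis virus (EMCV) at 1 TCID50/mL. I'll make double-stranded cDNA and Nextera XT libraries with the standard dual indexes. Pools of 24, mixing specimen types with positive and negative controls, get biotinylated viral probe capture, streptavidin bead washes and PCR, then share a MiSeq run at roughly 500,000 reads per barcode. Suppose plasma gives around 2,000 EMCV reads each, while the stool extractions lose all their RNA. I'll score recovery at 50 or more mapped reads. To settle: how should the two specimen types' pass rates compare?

The main way an RNA-free stool extract could pass is by inheriting EMCV reads from its neighbours. Standard Nextera indexes are combinatorial, and pooled post-capture PCR can swap one index to create another valid pair. However, twelve plasma libraries would supply about 24,000 EMCV reads, and putting 50 into each of twelve stool barcodes would require about 2.5% of them to land there. At a rough misassignment rate of 0.1–1%, you would expect a few to twenty reads each. A control with far more EMCV could narrow that margin, so check the control counts, remembering that negatives extracted in spiked buffer are EMCV-positive.

Stool DNA will survive and can still give a healthy-looking library, but EMCV has no DNA stage. Related human cardioviruses would have lost their RNA too, and reasonably stringent mapping should exclude unrelated DNA.

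You should therefore see plasma pass at or near 100% (24 of 24 extractions) and stool at or near 0% (0 of 24). Expect some stray EMCV reads in stool, generally below 50. A library blank without EMCV in each pool would measure that background.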